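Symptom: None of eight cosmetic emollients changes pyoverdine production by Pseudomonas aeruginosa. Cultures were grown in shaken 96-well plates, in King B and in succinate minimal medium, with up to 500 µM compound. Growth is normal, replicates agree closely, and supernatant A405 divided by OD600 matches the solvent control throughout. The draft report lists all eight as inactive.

Action: Retest in well-aerated flasks before signing off. Pyoverdine production depends partly on oxygen, and even shaken wells can run short, holding the controls down and hiding inhibition. Your two media shared that vessel, so their agreement cannot rule this out.

Grow 5 mL of succinate culture per 50 mL Erlenmeyer flask at about 180 rpm. Test all eight emollients at 500 µM, provided growth stays normal. Run a matched plate alongside, giving each format solvent controls and at least three biological replicates.

At comparable growth phases, read supernatant A405, subtract compound-only blanks, and divide by OD600. Within each format, calculate R = treated/control with a confidence interval. Lower control production in wells suggests that the plate is limiting.

If both intervals exclude a meaningful change, report no substantial effect under those conditions. If the formats disagree, report both and run dose responses where the effect appears. Evidence on how often plates mislead is thin, but without this check you can claim only "no effect in microplate cultures."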